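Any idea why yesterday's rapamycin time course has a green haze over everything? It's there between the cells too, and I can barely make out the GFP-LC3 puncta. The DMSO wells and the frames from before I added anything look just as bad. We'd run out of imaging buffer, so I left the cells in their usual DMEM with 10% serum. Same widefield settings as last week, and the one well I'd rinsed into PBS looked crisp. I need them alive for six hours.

The haze is almost certainly fluorescence from the DMEM and serum. Riboflavin glows green under GFP excitation, serum and phenol red can add background, and widefield collects it from the liquid above the cells. Your crisp PBS well fits that, and the pretreatment frames clear the rapamycin.

For the next run:

1. Use a low-fluorescence medium such as FluoroBrite DMEM, supplemented with glutamine. Ordinary phenol red-free DMEM still contains riboflavin, so it only partly helps.
2. Keep 10% serum if the background allows, because withdrawing it induces autophagy. Six hours in PBS or HBSS would starve your controls too, so check what your usual imaging buffer contains.
3. Maintain 37 °C, humidity and 5% CO2. Without CO2, use a low-bicarbonate medium with about 20 mM HEPES.
4. Rinse once and switch medium an hour or two before the baseline, so the cells settle. Check one well for visible puncta before starting.

If you can't get the medium in time, use a confocal or spinning disk to reject the haze, or treat parallel wells in normal DMEM, fix at each time point and image in PBS.

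Yesterday's images may still yield the brightest puncta after rolling-ball background subtraction, but dim ones will be lost in the noise, so don't compare those counts with last week's.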